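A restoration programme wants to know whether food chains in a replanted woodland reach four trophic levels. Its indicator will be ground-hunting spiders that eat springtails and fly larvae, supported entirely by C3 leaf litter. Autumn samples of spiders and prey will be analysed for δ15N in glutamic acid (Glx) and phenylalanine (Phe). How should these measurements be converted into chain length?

The task invites us to use a single scale for a chain made of unlike parts. A scale obtained from one kind of part imposes that kind's behaviour on the rest. Thus, in microscopy of gel-swollen trypanosomes, the factor that predicts cell length underpredicts microtubule spacing, probably because the structures differ in composition.

Here the scale is the 7.6‰ that a typical consumer adds to the Glx−Phe difference, and the exceptional part is the final link. A true four-level chain would read about 3.25, and the woodland would wrongly miss its target.

Present evidence, though limited, puts the spider's addition at about 1.9‰. To avoid the resulting shortfall of 0.75, treat that link separately:

Spider position = 2 + (δ15N_Glx − δ15N_Phe + 8.4 − 1.89)/7.64

For prey, use 1 + (δ15N_Glx − δ15N_Phe + 8.4)/7.64. Do not force them to level 2, since microbial steps can lift detritivores to about 3. Check that spiders lie roughly one level above their prey, then compare the corrected position, with its uncertainty, against four.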